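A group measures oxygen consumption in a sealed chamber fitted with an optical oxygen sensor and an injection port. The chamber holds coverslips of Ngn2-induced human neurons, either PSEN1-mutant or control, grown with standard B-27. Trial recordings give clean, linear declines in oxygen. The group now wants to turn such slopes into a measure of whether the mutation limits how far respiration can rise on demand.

Grow both genotypes in 2% B-27 minus antioxidants from day 5, feeding every three days, and make this the primary comparison. The reason follows from what produces a slope.

Each oxygen consumption rate combines mitochondrial and non-mitochondrial use. Record the baseline rate B, add oligomycin, titrate FCCP to the peak rate F, then add rotenone and antimycin A to leave the residual R. Spare capacity, as a ratio, is therefore (F − R)/(B − R).

Subtraction removes background and division cancels cell number, but neither undoes culture history. If mutant reserve falls through oxidative stress, days of antioxidant-rich feeding can preserve it, leaving no difference for any sensor to find.

The loss also takes time to develop. Record on days 12 and 20, because Ngn2 alone may need the later date, whereas adding miR-9/9* and miR-124 can reveal it at the earlier one.

This mechanism is unproven and findings differ among labs, so test it with parallel coverslips in complete B-27. Exclude unequal survival and maturation before concluding that mutants are vulnerable under reduced antioxidant support.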